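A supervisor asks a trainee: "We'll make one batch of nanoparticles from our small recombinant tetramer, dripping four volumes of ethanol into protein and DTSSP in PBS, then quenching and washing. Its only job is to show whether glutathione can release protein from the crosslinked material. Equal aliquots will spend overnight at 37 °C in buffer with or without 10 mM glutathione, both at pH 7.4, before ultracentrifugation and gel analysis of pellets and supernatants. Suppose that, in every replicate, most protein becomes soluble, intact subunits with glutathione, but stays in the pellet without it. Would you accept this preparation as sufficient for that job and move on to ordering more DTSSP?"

I would start with what else differs between your two tubes. Glutathione is acidic enough at 10 mM to shift a weak buffer, but you have both at pH 7.4. Its contribution to ionic strength is small against physiological salt, and it changes density and viscosity far too little to keep particles from pelleting. Both aliquots come from one batch and share the same night at 37 °C, so spontaneous dissolution or linker hydrolysis would also show in the control.

Ethanol could have produced denatured aggregates that stay insoluble whatever happens to the crosslinks. That would have been a real worry with a negative result, but here most of the protein dissolves. Conversely, a loose precipitate that simply redissolves in buffer would have disappeared during washing or in the control tube. Carryover of free protein cannot explain the difference either, and intact subunits rule out degradation as the route to solubility.

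Reducing sample buffer would itself cleave DTSSP, so a reducing gel could make small linked oligomers look like free subunits. However, you separate pellet from supernatant before adding it, so it cannot create the shift between fractions. A small tetramer should largely stay in solution under a spin chosen to pellet nanoparticles.

Glutathione might also be reducing disulfides formed between the protein's own cysteines, if it has any, alongside those in DTSSP. That would matter if you were assigning release specifically to the linker, but either route is release from the crosslinked material. Likewise, recovery of active tetramer and reproducibility between batches are beyond the job you have set.

I see no remaining risk that would overturn that narrow conclusion. I would accept the preparation as sufficient and order more DTSSP.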